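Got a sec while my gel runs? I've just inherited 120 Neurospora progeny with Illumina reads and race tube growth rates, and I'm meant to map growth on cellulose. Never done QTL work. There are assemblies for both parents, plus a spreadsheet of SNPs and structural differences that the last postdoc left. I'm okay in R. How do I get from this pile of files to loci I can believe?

I'd call SNPs against one parent, build a linkage map and scan it in R/qtl. With 120 haploid progeny, you have a good chance of finding loci explaining roughly 15% of the variance or more.

Start with the phenotypes. Confirm that the tubes contained cellulose, match sample names to reads, and plot rates by replicate and batch. Use one batch-adjusted mean per strain. Sucrose rates are worth getting too, to separate cellulose use from general vigor.

Align reads with BWA-MEM, mark duplicates and call jointly with bcftools at ploidy one. Keep biallelic SNPs outside repeats that agree with a comparison of the parental assemblies, and check which assembly the spreadsheet uses before trusting its coordinates. If coverage is only a few fold, call parental origin in windows of 10 to 20 kb. Drop duplicate strains and those with both alleles throughout, which are probably mixed cultures.

Thin to about 1,000 markers and load them as a backcross, which also has two genotype classes. Expect seven linkage groups, with long parental blocks and few crossovers per chromosome. Frequent switching usually means genotyping errors.

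Run calc.genoprob, then scanone with Haley-Knott regression, using 1,000 permutations for a 5% genome-wide threshold. Get intervals with bayesint and effects with fitqtl, then rescan with any strong peak as a covariate. As a rehearsal, map mating type if it was scored independently. It should land on linkage group I, and mismatches expose sample swaps. If growth gives no peaks, improve replication to three tubes per strain before adding progeny.

I'd believe a locus that clears the threshold, survives removing outliers and predicts growth in fresh progeny. Only then search the spreadsheet for candidates, checking both assemblies for genes one parent lacks. The Fungal Genetics Stock Center's knockouts help with shortlisting, and an allele swap provides the proof. Broman and Sen's guide to R/qtl walks through the statistics.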